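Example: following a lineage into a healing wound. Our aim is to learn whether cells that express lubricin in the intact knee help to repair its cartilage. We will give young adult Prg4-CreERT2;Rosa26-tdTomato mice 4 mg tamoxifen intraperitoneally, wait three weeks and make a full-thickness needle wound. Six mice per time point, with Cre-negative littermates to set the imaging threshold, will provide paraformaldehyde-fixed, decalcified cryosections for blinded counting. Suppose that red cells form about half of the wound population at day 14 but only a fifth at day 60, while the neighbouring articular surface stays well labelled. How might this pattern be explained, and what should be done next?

I'll follow the label from the pulse onwards. Tamoxifen marks cells expressing Prg4 at that time, which includes synovial lining as well as superficial chondrocytes. Three weeks should clear a single dose well enough that cells switching on Prg4 after injury stay unlabelled. Red wound cells should thus descend from previously labelled cells, though not necessarily from cartilage.

Could the recombinase label cells without tamoxifen during healing? This reporter is sensitive, and Cre-negative littermates cannot reveal leak. But leak would have to label a large share of the wound within two weeks to explain the early result, whereas it is usually a small background. It also accumulates, so it would work against the decline. I don't think it explains this pattern, and a wounded, Cre-positive vehicle group would measure it.

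Once recombined, the reporter stays on and is continually made, so neither division nor switching off Prg4 dilutes it. Fading during processing would have to spare the neighbouring surface, which makes that unlikely too. That leaves the cells and the denominator. Red cells could die or be shed, or they could persist while unlabelled cells, plausibly from the opened marrow, multiply around them. With red numbers constant, total cells would need to rise 2.5-fold to take a half down to a fifth.

My reading is that Prg4-lineage cells contribute substantially to early repair and are later diluted or partly replaced by unlabelled cells, and percentages alone cannot separate the two. Next I would estimate absolute red and total numbers through serial sections of the whole defect, adding intermediate times around days 28 and 42 with EdU and cell-death staining. Stable red numbers would indicate dilution, while falling numbers would indicate loss. I would also map the remaining red cells against collagen II and SOX9 to see whether they actually make cartilage.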